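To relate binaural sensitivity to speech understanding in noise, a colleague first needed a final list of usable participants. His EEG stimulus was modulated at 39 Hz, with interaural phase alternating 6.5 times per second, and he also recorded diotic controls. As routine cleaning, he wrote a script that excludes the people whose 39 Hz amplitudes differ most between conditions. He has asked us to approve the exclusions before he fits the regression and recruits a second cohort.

Base the exclusions on nonharmonic noise bins and artifact rejection rates, and use 78 Hz modulation in future if the envelope response is to serve as the quality check.

At 39 Hz, that response shares a bin with the sixth harmonic of the switching response. Periodic switching tends to enlarge the measured peak somewhat, even though single phase changes can suppress it. The script could therefore discard people for having strong binaural responses, distorting the very predictor he wants to study. Near 80 Hz, little harmonic energy remains. Changing rate may also enlarge the switching response, so the cohorts should not simply be pooled.

For the existing data, he should average complex spectra from four-second epochs and examine 32.5 and 45.5 Hz in both conditions. Dichotic peaks comparable to the condition difference at 39 Hz make overlap plausible, however small they look beside the whole peak. They do not prove it, since periodic modulation of the envelope response could also produce them. He should not subtract their magnitudes, because phase matters. Any envelope covariate should come from diotic trials.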